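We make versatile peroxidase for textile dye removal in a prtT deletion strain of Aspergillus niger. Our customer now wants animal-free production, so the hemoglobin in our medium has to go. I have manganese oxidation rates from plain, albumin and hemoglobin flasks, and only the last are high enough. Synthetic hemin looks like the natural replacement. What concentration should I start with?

Start with soy protein instead. With manganese peroxidase in this host, 5 g/L soy or 7.5 g/L skim milk can deliver hemoglobin's whole benefit without supplying heme, whereas hemin may be useless across a wide dose range. Albumin is a weak substitute, so its poor showing does not establish a need for heme. Your customer's requirement excludes milk.

Autoclave a 50 g/L soy stock for 15 minutes and try doses around 5 g/L. Run these against filtered hemoglobin at equal protein doses, plain medium, hemin alone and soy plus hemin. Keep 5 g/L casamino acids in all of them and measure on days one through four.

For each day, subtract assay blanks and work out (soy − plain)/(hemoglobin − plain). A ratio of about one or more means soy can take over, provided your purification copes with it. Buy hemin in bulk only if it adds activity.

Experience elsewhere is mixed and your enzyme differs, so let these flasks decide. Make the hemin fresh, since a poorly dissolved or autoclaved stock could hide a benefit.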